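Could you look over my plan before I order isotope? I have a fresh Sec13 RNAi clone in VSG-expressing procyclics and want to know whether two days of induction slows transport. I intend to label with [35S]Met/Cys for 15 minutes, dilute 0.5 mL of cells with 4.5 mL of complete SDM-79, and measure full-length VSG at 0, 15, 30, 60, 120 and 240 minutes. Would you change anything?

Yes, I would have cycloheximide waiting in that warm 4.5 mL. Clones like yours sometimes go on making labeled protein for as long as 30 minutes after dilution, which would distort your early samples and exaggerate the half-time. Because this varies between lines, first run a closely sampled half-hour chase, induced and uninduced, with no drug and with 10–100 µg/mL final. Add the shed fragment's signal to the full-length signal. If that total is constant without drug, your plan stands. Otherwise, give both cultures the lowest dose that prevents the increase.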